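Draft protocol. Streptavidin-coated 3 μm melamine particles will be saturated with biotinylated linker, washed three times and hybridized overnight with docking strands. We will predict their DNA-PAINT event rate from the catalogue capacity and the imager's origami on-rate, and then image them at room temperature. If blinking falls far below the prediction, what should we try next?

Comments. The prediction treats room on a surface as a count of working targets. In a densely loaded, layered coating, those can differ enormously. Your forecast may be too high, and you could discard usable particles as failed.

On 1 μm streptavidin beads, imagers can find mere hundreds of sites, a thousandth of capacity, possibly through crowding. Extra linker, sonication and fresh beads don't close that gap. Melamine may behave differently, so count before rebuilding.

1. Image whole particles with HILO and astigmatism, starting at 500 pM for 30 minutes. Dilute if spots overlap.
2. Merge consecutive localizations into events, and confirm that noncomplementary particles give far fewer.
3. Simulate events for a range of site numbers, and invert the relation for each particle.
4. If half the movie gives the same count, use it in place of the catalogue figure, keeping the same on-rate.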